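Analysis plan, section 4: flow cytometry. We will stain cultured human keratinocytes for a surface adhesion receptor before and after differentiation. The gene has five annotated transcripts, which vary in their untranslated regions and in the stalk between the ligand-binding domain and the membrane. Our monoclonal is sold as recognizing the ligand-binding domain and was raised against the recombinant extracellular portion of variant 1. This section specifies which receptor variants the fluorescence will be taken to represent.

We will translate all five transcripts, merge those encoding identical proteins, and align each protein with the complete immunogen, stalk included. The catalogue description is insufficient because the antibody may bind spliced stalk sequence, so a splicing switch could resemble receptor loss. Proteins containing the whole immunogen will count as expected positives. Those containing only part will remain unresolved until we stain cells expressing each separately, with an extracellular tag confirming surface expression. The segment present in all stained variants and absent from all unstained ones will be reported as the inferred epitope.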